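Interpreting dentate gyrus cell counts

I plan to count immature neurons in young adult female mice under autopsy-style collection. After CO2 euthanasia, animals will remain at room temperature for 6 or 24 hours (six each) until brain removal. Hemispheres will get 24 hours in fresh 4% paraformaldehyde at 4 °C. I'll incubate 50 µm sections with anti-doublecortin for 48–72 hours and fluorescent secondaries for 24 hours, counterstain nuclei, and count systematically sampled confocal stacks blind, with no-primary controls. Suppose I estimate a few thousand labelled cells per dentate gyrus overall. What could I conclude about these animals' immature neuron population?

Let's follow the tissue from death to fixation. We count a neuron only if it still holds enough doublecortin to be recognised, and for 6 or 24 hours it sits without circulation, initially warm and then at room temperature. ATP runs out within minutes, calcium rises, proteases become active and microtubules come apart. Doublecortin is a labile microtubule-associated protein, and its staining in rodent brain deteriorates over hours. We should expect dendrites to bead and fade, and weakly stained cell bodies to drop out, especially by 24 hours. Our short, cold fixation preserves what remains but cannot restore what has gone.

How much would that matter? Young adult mice can have very roughly 5,000 to 15,000 positive cells per dentate gyrus, with fewer as they age. A few thousand therefore looks believable, yet it is also what we could get after losing half or more. Comparing our two groups will not settle this, because both are delayed. Similar counts could mean either stability or an early loss that had finished by six hours.

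We might also worry about autofluorescence from retained blood and deteriorating tissue. Our nuclear stain and no-primary controls should keep that from contributing thousands of false neurons, although higher background could hide faint ones. Neither check reveals lost antigen.

So we can conclude that these animals had doublecortin-positive immature neurons, and that a few thousand remained detectable. That is a lower bound and probably an underestimate of the population in life, so it is no evidence of sparse neurogenesis. We should report the two delays separately and add matched mice killed with CO2 whose brains are removed immediately and immersion-fixed identically. That group gives us the baseline and the fraction lost at each delay.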